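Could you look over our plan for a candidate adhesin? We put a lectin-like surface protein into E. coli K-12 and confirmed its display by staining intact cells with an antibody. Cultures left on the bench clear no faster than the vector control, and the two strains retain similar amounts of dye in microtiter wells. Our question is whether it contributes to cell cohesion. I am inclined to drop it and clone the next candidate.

Readings like yours arise when drifting cells seldom form sinking clumps and gain no extra grip on plastic. An inert protein gives that pattern, but so can one that works only in close contact. Before dropping yours, press the cells together and time their escape.

1. Adjust late exponential cultures to OD600 0.5 in medium.
2. Centrifuge 5 mL portions in matching 15 mL tubes at 3,200 × g for five minutes at 4 °C.
3. Keep each pellet undisturbed under its liquid. This matters most, because vortexing destroys the contacts being tested.
4. Roll at 33 rpm at room temperature, reading OD600 from the top at 0, 30, 45, 60, 90 and 120 minutes.
5. Compare areas under the curves across at least three independent experiments. Less area means more resistance to dispersal.

Finally, resuspend everything and check that total ODs match, because lysis or unequal growth can imitate cohesion. These settings have little testing behind them, so tune them until your control comes apart gradually.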